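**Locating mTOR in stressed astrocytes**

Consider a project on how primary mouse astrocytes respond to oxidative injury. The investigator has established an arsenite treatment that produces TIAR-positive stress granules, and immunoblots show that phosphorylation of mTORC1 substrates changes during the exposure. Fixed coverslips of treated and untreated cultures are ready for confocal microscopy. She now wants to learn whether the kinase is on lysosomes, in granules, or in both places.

The customary design combines one trusted mTOR antibody with two compartment markers. Its weakness is that mTOR antibodies do not all display the same population. Cell Signaling clone 7C10 displays the lysosomal pool and can leave granules looking empty. Santa Cruz sc-1549-R displays the granule pool and can make lysosomes look vacated. Passing a knockdown test does not rescue either picture, because that test says nothing about undetected protein.

The investigator therefore needs both reagents. She first confirms that they recognize mouse mTOR. Should the granule reagent be unsuitable or unobtainable, she tries antibodies to several epitopes on arsenite-treated astrocytes.

Because both are raised in rabbit, she assigns them to sister coverslips from each condition. One receives 7C10 with LAMP1, and the other receives the granule reagent with TIAR. Both markers can go on each if their hosts are compatible. A further pair is stained for Raptor, the subunit that defines mTORC1. Raptor can leave lysosomes for granules even as 7C10 staining persists, so the kinase alone is an unreliable guide to the complex.

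Next she draws masks from the marker channels and calculates enrichment as mean signal within the mask divided by mean signal in adjacent cytoplasm. Treated and untreated cultures are compared within each antibody. The relative brightness of two antibodies cannot tell her how total mTOR is divided.

Finally, she verifies that mTOR knockdown reduces both signals, above all the granular one. She may also deplete RagA and RagB, which should disperse the lysosomal staining. Raptor-positive granules without mTOR signal would call for another antibody before any claim of absence.

These controls matter because the selectivity rests on qualitative observations with paraformaldehyde and Triton, and must be confirmed in astrocytes. Unequal epitope access is an untested explanation, and cross-reaction remains possible.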